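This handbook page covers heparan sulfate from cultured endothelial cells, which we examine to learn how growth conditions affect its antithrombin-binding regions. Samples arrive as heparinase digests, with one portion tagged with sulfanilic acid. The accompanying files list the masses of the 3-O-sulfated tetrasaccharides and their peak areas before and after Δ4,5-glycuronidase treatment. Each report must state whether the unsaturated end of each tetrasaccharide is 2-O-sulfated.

These peak lists arise because heparinases create unsaturated ends, which glycuronidase can then remove. A 2-O-sulfate prevents removal, but many 3-O-sulfated tetrasaccharides persist without one.

1. Leave persistent peaks unassigned, because counting them as sulfated inflates the result. Cleavage does support a free 2-OH.

2. Test the position directly with Δ4,5 2-O-sulfatase alone. Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, add 20 milliunits, and leave for 24 hours at room temperature. Include untreated and known 2-O-sulfated controls to verify the reaction.

3. Follow LC-MS and 265 nm traces. Sulfated parents shrink as products 79.96 Da lighter grow, often within existing peaks. Require different retention, since the ion source also strips sulfate.

4. Measure untagged compounds beside references of both types, because terminal 2-O-sulfation lowers the maximum near 232 nm by only about 2 nm.

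5. Report agreement as an assignment and anything else as tentative. Experience comes from heparin and Flavobacterium enzymes, so verify important cellular structures with standards or NMR.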